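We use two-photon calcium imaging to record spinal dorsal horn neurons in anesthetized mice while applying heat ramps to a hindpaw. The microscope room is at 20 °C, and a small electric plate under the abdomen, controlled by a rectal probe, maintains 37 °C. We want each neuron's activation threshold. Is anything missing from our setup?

You need a temperature reading under the belly. That small plate replaces heat lost across the body, so normal core temperature can conceal contact skin in the noxious mid-40s °C, possibly inhibiting paw responses. The excess varies greatly between rigs.

Once the core stabilizes, slide a thin calibrated probe between skin and plate, directly over the heating element. If it exceeds about 39 °C, enclose the body in air near 36 °C so the plate runs cooler. Before estimating thresholds, confirm that belly, back and rectum are within about 0.5 °C of target.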